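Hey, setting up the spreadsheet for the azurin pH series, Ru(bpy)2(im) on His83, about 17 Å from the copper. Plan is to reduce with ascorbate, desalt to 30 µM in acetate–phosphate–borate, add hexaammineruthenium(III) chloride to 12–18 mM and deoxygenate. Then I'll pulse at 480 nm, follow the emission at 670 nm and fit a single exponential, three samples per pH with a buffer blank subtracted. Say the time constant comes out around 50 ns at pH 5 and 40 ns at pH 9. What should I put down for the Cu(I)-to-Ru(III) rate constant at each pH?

I'll start by tracing what emits. The 480 nm pulse makes excited Ru(II), which glows at 670 nm. Hexaammineruthenium(III) takes an electron from it, leaving the label as Ru(III), and only then does Cu(I) transfer its electron. Neither Ru(III) nor the ground-state Ru(II) formed afterwards emits, so the light reports the step before the one wanted.

Inverting 50 and 40 ns gives 2.0 × 10⁷ and 2.5 × 10⁷ s⁻¹. Could the quencher account for much of that? With a rough bimolecular constant of 5 × 10⁸ to 10⁹ M⁻¹ s⁻¹, 15 mM contributes around 10⁷ s⁻¹, and the label's own decay supplies roughly another 10⁷ s⁻¹. Together they explain the whole observation. Going from 12 to 18 mM could even produce the difference between the two pH values, as could better approach of the cationic quencher to a more negative protein. Subtracting the blank or extrapolating to zero quencher would not recover the copper rate, since the latter just gives the unquenched excited-state decay.

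As a check, I'd expect transfer over 17 Å in this protein to run at roughly 10⁶ s⁻¹, taking about a microsecond. That is long after the emission has gone.

So I'd leave the Cu(I)-to-Ru(III) column as not measured at both pH values, and enter 2.0 × 10⁷ and 2.5 × 10⁷ s⁻¹ as quenched excited-state decay rates beside the actual quencher concentrations. To get the transfer rate, I'd use transient absorption over several microseconds, following Cu(II) appearance near 630 nm and Ru(II) bleach recovery near 430 nm. After allowing for the initial excited-state signal, those two should give the same rate, independent of protein and quencher concentration, and that is the number to enter.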